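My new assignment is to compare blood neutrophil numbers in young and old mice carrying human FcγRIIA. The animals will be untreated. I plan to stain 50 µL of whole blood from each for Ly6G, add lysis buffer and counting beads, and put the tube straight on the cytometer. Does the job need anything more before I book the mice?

Untreated mice of this kind can give far fewer neutrophils than platelet-depleted ones when their blood goes through negative selection, possibly because neutrophils stuck to platelets get discarded. My samples never go through selection, though. A neutrophil carrying platelets stays in the tube and still stains for Ly6G, so it gets counted. Depleting platelets would add a procedure and might shift the very number I want.

I'll book untreated mice and calculate cells per µL as usual: Ly6G-positive events divided by bead events, times beads added, divided by 50.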